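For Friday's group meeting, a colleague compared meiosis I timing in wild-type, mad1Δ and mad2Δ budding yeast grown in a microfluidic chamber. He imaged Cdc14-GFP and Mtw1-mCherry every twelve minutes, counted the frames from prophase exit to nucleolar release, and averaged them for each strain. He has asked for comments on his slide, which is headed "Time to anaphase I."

Nearly everyone would reach for Cdc14 first, but these two mutants, unlike mad3Δ, often release it before metaphase I kinetochore splitting. His slide may therefore make them look too fast. He should repeat the imaging with Rec8-GFP replacing Cdc14-GFP, placing anaphase where bulk Rec8 first falls sharply and stays low, without waiting for the centromeric signal to vanish. He should also show kinetochore reclustering to splitting separately from splitting to Rec8 loss. These mutants enter metaphase late but spend less time there, and a single average mixes those effects.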